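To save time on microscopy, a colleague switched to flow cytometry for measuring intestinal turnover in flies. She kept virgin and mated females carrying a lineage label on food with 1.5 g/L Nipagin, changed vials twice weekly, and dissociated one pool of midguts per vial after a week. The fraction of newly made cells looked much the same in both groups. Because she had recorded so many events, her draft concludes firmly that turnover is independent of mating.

The conclusion needs evidence that the virgins were unstressed. Their food can develop microbial slime even with standard preservatives, probably because no larvae work the surface. Microbial stress can multiply stem cell division severalfold, enough to rival mating. A cytometer counts a new cell whatever prompted its birth, so collecting more events only measures a raised baseline more precisely.

I would request the following work.

1. Keep pilot virgins at the original density, temperature and transfer interval, and look daily for a shiny or sticky film.
2. If it forms, raise Nipagin to about 3 g/L for both groups, with equal solvent. Transfer both every one or two days, and sooner if film returns.
3. Log every surface at transfer. Decide in advance to exclude slimy vials before dissociation, and report how many each group loses.
4. Run the original and revised husbandry side by side. Report absolute fractions of new cells and the mated/virgin ratio, treating each vial's pool as one replicate.
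5. Keep some guts intact for lineage imaging and phospho-histone H3 staining at a fixed time after mating. Virgins should show few mitoses and little replacement after a week, since full renewal takes roughly four.

If clean food lowers the virgin fraction and a gap opens, husbandry probably produced the first result. If both fractions stay low, she should verify mating, timing and the strain's responsiveness. Her claim requires a clean baseline and a confidence interval that rules out a meaningful change.

The doubled dose comes from practical experience rather than controlled testing, so she should confirm that it prevents film without reducing survival or egg laying. Both Nipagin and frequent transfers can alter the microbiota. If her pilot vials stay clean and virgin turnover is low, she can keep her recipe.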